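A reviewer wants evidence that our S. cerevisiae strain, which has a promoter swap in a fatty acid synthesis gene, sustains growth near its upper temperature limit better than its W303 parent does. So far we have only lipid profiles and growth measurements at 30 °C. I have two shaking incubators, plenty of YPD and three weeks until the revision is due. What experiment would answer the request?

Densities measured in the first day or two after warming can be alike in strains whose long-term heat tolerance differs. One unproven explanation is that cells begin with membranes and proteins built at their old temperature, which take repeated divisions to dilute. A single flask may saturate too soon to reveal the difference.

Give the reviewer a week of serial cultures. Check that your parent is slowed but still grows at about 40 °C, then found five lineages per genotype from individual colonies. Begin them at OD600 0.1 in that heat, and return them to 0.1 in new YPD after each 24-hour reading. Calculate the inoculum as the new culture volume multiplied by 0.1 and divided by the reading. Use your second incubator for a matching 30 °C series, which shows whether any gain is specific to heat.

Expect to need around seven passages, but let flat trends in both genotypes decide, as your delay is unknown. Show every passage in the figure. For the statistics, commit now to averaging the final three within each lineage and applying a two-sided Welch's t-test.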